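How would you tell a missing cell from one that your stain has missed? Tumour immunologists face this when they count T cells with probes that bind the antigen receptor. After vaccination against a self antigen, the probes can find fewer cells than a cytokine assay does, probably because impaired cells have receptors too sparse or weak to hold them.

Hearing researchers face it too. Heavy cisplatin exposure makes a standard marker fade from cultured mouse hair cells, probably by halting protein production, and it returns after washout. In each case the cells' condition decides whether they get counted. Keep that in mind as we turn to your project.

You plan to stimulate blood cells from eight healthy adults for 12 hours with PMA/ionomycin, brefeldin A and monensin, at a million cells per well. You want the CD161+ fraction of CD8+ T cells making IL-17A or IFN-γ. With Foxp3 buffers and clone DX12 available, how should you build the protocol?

You will be asking cells what they are just after driving them very hard, and a cell altered that much may stop showing its label. Your antibody needs surface CD161 much as those probes need receptors, and this stimulation sharply reduces it. A surface stain would credit too few producers to the CD161+ subset, which might even seem to have died, like the hair cells.

Fortunately, you needn't wait for a washout. CD161 seems to be internalized, and DX12 detects it in fixed, permeabilized cells, although the evidence is limited and recovery may be partial. After the viability dye, stain only CD3 and CD8 on the surface. Fix, permeabilize and block Fc receptors, then add DX12 with both cytokine antibodies for 30 minutes at 4°C. Wash twice in permeabilization buffer, and set the gate with a permeabilized control lacking only anti-CD161.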